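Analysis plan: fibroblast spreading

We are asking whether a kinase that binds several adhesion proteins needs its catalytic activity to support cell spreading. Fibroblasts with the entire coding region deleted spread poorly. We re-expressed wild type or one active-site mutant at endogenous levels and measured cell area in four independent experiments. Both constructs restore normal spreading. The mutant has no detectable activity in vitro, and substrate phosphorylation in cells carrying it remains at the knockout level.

A lone active-site mutant misleads when it fails to rescue, because the substitution may have disturbed conformation or partner binding along with catalysis. That outcome would call for variants inactivated by other routes. Our mutant rescues, is verified inactive, and has no endogenous enzyme to cover for it, so there is no failure to explain.

We will therefore use the standard comparison. We will average cell area within each experiment, estimate differences among knockout, wild type and mutant with confidence intervals, and report that catalysis appears dispensable for spreading under these conditions.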